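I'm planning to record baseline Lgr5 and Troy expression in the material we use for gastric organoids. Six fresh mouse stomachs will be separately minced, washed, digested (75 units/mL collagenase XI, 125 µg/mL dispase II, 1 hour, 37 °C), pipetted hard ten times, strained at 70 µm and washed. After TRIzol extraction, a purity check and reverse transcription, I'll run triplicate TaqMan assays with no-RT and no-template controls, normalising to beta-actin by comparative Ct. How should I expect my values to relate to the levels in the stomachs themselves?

Consider what a stem cell at a gland base goes through. It loses its blood supply, then spends an hour warm and metabolically active while enzymes detach it from the stroma supplying Wnt and R-spondin. Lgr5 and Troy are both Wnt-responsive, so their transcription is likely to fall. With an illustrative half-life of two hours, complete shutdown would cost roughly 30% of the message. Beta-actin responds to mechanical and adhesion changes, so it won't reliably correct this.

The cell then has to get through the strainer. If it remains in an undigested fragment or gland cluster, it is discarded, as is much of the actin-rich muscle and stroma. Losing gland bases lowers your ratio, while losing other tissue raises it. This selection could plausibly shift values severalfold, probably outweighing transcript decay, and your PCR controls would still look perfect.

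Expect a valid baseline for the strained starting material, but not a measure of levels in the stomachs. The net direction depends on gland recovery and needs testing. Snap-freeze a full-thickness strip spanning corpus and antrum from each stomach before mincing, and compare it with the filtrate and strainer residue, adding a second reference gene and Epcam to track epithelial enrichment.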